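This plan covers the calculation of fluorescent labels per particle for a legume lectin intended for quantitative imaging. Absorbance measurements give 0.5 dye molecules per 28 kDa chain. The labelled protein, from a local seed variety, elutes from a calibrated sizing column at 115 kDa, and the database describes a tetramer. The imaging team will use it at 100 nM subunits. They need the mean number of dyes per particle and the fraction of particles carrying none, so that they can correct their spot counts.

The decisive step is to measure the number of chains per particle, n, under imaging conditions, because both outputs depend on it. The column cannot establish n = 4, since compact or dissociating hexamers can elute like tetramers.

We will examine the labelled lectin by mass photometry at 100 nM in imaging buffer, at several times after dilution. Native mass spectrometry in volatile buffer, from 0.2 to 20 µM, will provide a cross-check, reveal concentration dependence and detect monomers too small for photometry. We will also compare this variety's sequence with the database entry, because a single cysteine can change assembly, and run gels with and without reductant. If chains are linked, masses will be compared with and without DTT.

Assuming independent, Poisson-distributed labelling, mean dyes per particle equal 0.5n and the unlabelled fraction equals exp(−0.5n). A tetramer would carry two dyes with about 14% dark, whereas a hexamer would carry three with about 5% dark. For mixtures, we will weight each species by its number fraction and state the variant, concentration, buffer and redox conditions.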